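Living things keep traces of where they have been, even under identical test conditions.

Slices of mature brain organoids attach to coated glass when freshly cut, but can fail on the same coating after floating for a few days. The cut face possibly heals into a less sticky surface during the wait.

Marrow from mice lacking certain genes can overproduce bone-resorbing cells in a dish, even though removing those genes in the dish has no detectable effect. Life in the mutant animal possibly primes the precursors before they are collected.

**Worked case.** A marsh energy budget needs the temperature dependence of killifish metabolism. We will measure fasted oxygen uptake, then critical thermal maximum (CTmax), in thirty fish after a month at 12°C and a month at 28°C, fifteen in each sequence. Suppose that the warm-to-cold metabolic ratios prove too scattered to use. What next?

Readings pooled as replicates here follow different experiences, whose effects may persist. The first month corresponds to the floating period or the donor mouse, and the respirometer to the dish.

In killifish, this persistence is lopsided. Warm acclimation and testing leave metabolism lower and CTmax about 1°C higher a month into the cold, while prior cold has no detectable effect on warm readings. The mechanism is unsettled. Warm-first ratios are inflated, so even a balanced average understates winter energy costs.

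Before adding fish, contrast the sequences at each temperature, although this may explain only a little scatter. If they differ only at 12°C, estimate the temperature effect from first-month data. In a repeat, start cold or allow six to eight weeks after cooling. Waiting harms the slices but should help here, so check for a plateau using different spare fish each time.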